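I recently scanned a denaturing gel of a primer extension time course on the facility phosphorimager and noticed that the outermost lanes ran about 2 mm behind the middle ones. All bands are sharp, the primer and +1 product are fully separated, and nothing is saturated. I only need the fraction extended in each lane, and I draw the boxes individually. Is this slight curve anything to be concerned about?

No, that is ordinary gel smiling, usually caused by the middle running slightly warmer than the edges. Fraction extended is a ratio within each lane, so with sharp, separated, unsaturated bands and individually drawn boxes, a 2 mm lag won't affect it.

Go ahead and quantify as planned. Enclose each band fully, subtract local background in the same way throughout, and divide the extended signal by the sum of extended and remaining primer. There is no need to rerun the gel or straighten the image.

If you ever want a straighter gel for a figure, run at slightly lower power or clamp an aluminum plate against the glass to spread the heat.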